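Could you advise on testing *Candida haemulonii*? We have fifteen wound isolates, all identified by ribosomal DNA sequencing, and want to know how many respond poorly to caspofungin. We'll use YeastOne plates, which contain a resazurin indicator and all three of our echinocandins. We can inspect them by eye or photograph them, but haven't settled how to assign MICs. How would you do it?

Misidentification is the usual worry in this group of yeasts, but your sequencing takes care of that.

I would think harder about the indicator, which stands between you and the growth you want to measure. A reporter driven by metabolism can stay positive when proliferation is suppressed, making an effective drug look ineffective.

In the related *C. auris*, wild-type isolates can turn an entire caspofungin row pink despite inhibition. Whether yours will do so is only a suspicion, but it would inflate your count of poor responders.

For *C. auris*, the remedy is to read all-pink caspofungin rows at about 50% growth reduction, and to suspect an *FKS1* mutation when micafungin or anidulafungin, read by color, exceeds 0.25 mg/L. Neither adjustment is validated for your species. So record all three color endpoints, and have two blinded readers also score caspofungin growth against the drug-free control with a magnifying mirror. Run reference microdilution from the same suspensions, and sequence *FKS1* where results are high or conflicting. If the dye is misleading you, pink rows should show reduced growth and much lower reference MICs.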